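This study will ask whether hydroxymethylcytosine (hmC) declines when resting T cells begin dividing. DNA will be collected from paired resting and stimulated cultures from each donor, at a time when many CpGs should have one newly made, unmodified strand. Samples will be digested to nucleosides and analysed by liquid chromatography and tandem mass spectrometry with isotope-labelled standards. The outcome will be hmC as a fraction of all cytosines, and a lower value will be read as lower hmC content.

Digested nucleosides retain no pairing, so each hmC is counted regardless of what once lay opposite it. Pairing becomes a concern when an antibody is applied to double-stranded DNA. On short duplexes, one anti-hmC polyclonal recognises hmC across from methylcytosine (mC) or hmC but barely recognises it across from unmodified C, a gap that an mC control does not disclose. An antibody survey of dividing cells would therefore call for full denaturation first. This study uses mass spectrometry of a digest, so the standard analysis applies.

Each nucleoside will be quantified from its peak area relative to its labelled standard, using a calibration curve. The hmC fraction will be calculated as hmC divided by the sum of C, mC and hmC. Repeat injections will be averaged, and the donor will be the unit of replication.

We will estimate the mean log ratio of stimulated to resting values, with a 95% confidence interval and no adjustment for opposite-strand state. If the interval lies wholly below zero, we will conclude that global hmC content falls on stimulation.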